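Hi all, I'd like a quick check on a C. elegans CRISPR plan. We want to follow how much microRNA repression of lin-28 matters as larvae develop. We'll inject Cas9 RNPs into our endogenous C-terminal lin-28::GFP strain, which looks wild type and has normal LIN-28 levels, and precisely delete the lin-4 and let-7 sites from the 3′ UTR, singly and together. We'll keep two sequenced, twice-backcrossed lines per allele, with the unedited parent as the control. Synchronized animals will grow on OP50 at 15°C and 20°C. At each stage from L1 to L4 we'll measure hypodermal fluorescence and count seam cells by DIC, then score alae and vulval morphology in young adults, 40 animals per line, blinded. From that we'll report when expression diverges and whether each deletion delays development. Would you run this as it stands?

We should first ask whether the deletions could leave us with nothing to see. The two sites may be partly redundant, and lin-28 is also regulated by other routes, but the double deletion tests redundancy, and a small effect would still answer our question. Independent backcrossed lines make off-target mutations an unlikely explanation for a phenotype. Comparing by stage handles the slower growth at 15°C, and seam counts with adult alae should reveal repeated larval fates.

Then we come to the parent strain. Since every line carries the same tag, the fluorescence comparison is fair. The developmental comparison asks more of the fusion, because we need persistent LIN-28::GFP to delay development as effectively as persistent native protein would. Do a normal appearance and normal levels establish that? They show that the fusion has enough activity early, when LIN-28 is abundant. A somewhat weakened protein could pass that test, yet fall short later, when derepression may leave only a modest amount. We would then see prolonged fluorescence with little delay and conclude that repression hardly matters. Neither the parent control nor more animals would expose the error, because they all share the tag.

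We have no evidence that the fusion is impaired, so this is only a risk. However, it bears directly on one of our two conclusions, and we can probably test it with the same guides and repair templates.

Would one allele be enough for that comparison? A large excess of weakened protein might still cause a full delay, so agreement between backgrounds for the strongest allele would not clear the milder ones. Masking should matter most where an allele only just produces a phenotype, and we don't know beforehand which of ours lies there. Since we intend to report on each deletion, each needs testing with native protein. That holds whether or not the fusion turns out to be impaired.

We should therefore make both single deletions and the double in untagged N2 alongside the GFP series. They need their own injections, since crossing cannot practically separate the tag from an adjacent UTR edit. We will keep two sequenced, backcrossed lines per allele and score seam cells, alae and vulvae in 40 blinded animals per line at 15°C and 20°C, against the matching parent.

We will then report the timing of expression from the tagged lines and developmental delay from the untagged ones. If a deletion delays only the untagged animals, we should conclude that the repression matters and suspect that the tag concealed it.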